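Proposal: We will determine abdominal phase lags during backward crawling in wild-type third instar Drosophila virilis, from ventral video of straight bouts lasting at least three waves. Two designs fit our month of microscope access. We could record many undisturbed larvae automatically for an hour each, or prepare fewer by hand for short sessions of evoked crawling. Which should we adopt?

Review: Both designs must deliver uninterrupted cycles of what is probably a seldom-used gait. Extending observation multiplies episodes without making the typical one longer. D. melanogaster rarely exceeds two spontaneous backward waves, and if D. virilis is similar, automation would spend your month on footage that nearly all fails the criterion.

I favour the second design, with a particular stimulus. Leaving one dental floss filament tied around the thorax makes third instar D. melanogaster perform bouts of 3–10 backward waves. Abdominal phase lags appear to match those of the isolated nervous system, though support is limited. The effect is unexplained and may not transfer, so add a pilot. Tie tightly enough to indent without cutting, wait 30 seconds, and film for 1–2 minutes. Proceed if tied D. virilis give clearly more qualifying bouts than untied ones.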